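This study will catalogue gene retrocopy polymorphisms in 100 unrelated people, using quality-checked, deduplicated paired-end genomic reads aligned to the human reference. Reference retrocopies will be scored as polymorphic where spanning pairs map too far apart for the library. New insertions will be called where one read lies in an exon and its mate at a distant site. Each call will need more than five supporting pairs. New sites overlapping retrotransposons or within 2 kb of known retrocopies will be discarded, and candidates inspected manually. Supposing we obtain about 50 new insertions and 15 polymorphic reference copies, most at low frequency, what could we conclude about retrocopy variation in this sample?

Let's imagine the catalogue turns out wrong despite clean checks, and work backwards. The obvious suspect is alignment, since reads from a retrocopy can land on its parent gene, and systematic errors survive deduplication. To spoil much of our list, though, misalignment must repeatedly produce at least six independent pairs at one site, away from retrotransposons and known retrocopies, and pass inspection. Our filters remove its main sources. Reference-driven artefacts should also recur in many people, whereas most of our calls are uncommon. False absences would need clusters of pairs in the flanks, consistently stretched by about the copy's length. A few errors are plausible, but dozens are unlikely.

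What else could pass? A real variant might have the wrong origin. A DNA duplication containing an exon can link it to a distant site, and a later deletion can resemble a reference retrocopy that was never inserted. Inspection should expose most such cases, because duplications carry intronic sequence and deletions rarely match the insertion boundaries. Exon junctions, poly(A) tails and target-site duplications would settle individual cases. We would expect a few reclassifications at most.

So we can conclude that retrocopy presence varies appreciably among these people, with about 65 detected polymorphic loci, mostly uncommon, and many missing from the reference. That fits ongoing retrotransposition in human populations. The count is probably an underestimate, because we discard insertions in repeats and miss carriers with few supporting pairs. Low frequencies alone do not demonstrate harmful effects, since most neutral variants are rare too.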